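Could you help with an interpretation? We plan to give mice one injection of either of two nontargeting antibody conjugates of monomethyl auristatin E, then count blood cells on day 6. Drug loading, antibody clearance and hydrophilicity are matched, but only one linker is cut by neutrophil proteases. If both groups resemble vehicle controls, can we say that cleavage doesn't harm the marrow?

Most people would ask whether one antibody leaves the blood sooner, but you have matched clearance. My concern is that you look only once, at a time suited to rapid effects. Anything that builds slowly will then be scored as absent. Bacillus subtilis, for instance, mounts a stress response to one energy-depleting compound within minutes, but takes hours with another, probably because it acts indirectly. The first compound's schedule misses most of the second's effect.

Cleavage may be your slow effect, so you could wrongly clear a harmful linker. In rats, early marrow injury appears to follow hydrophobicity, while cleavage-related injury seems to accumulate over repeated doses. That evidence is thin, and in mice it is only a suspicion.

Normal counts would show only that one dose causes no detectable suppression on day 6. To go further, establish a tolerated mouse dose (rats receive 10 mg/kg), and give each conjugate or vehicle on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29, when you should also grade the marrow. If cleavage matters, the groups should separate late.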